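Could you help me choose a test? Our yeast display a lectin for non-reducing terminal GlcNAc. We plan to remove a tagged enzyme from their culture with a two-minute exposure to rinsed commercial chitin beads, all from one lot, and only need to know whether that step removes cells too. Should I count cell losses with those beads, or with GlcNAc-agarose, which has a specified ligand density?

Your lectin relies on a single feature of a packed polymer, and such features can be hidden so well that ample material gives almost no binding. On untreated chitin, cells with an active end-binding lectin can fail to attach, probably for want of accessible ends. Someone asking whether the lectin works could be misled, and would need to digest the beads partially with chitinase.

For that to be an error, however, the conclusion must extend beyond the beads tested. Yours concerns exactly those beads. If their ends are buried during the test, they will be equally buried during enzyme removal, and low cell loss will be the true answer. GlcNAc-agarose could show losses that your process never suffers.

Use your own lot, rinsed as planned, in the same medium for two minutes, and count suspended cells before and after.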